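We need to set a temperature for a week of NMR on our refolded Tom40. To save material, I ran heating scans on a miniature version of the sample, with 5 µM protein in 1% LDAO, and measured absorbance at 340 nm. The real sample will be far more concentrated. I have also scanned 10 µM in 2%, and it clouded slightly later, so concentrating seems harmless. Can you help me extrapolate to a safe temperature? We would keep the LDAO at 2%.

The usual shortcut is to treat samples with equal detergent-to-protein ratios as a clean test of protein concentration, but you doubled the detergent too. That can raise the midpoint even with micelles in great excess, apparently by more than the additional protein lowers it. Your NMR sample adds protein without further detergent, so it could aggregate earlier than either pilot.

1. Tabulate both concentrations and their molar quotient. At about 43 mM per 1% LDAO, your pilots are both 8,600:1. The NMR sample will be far below that.
2. Most importantly, separate the two effects. Prepare 10–50 µM protein at a constant 2% LDAO, plus a proportional series covering 2.5–20 µM and 0.5–4%. The first may trend downward and the second upward. That expectation has a slim basis, so let your measurements decide.
3. Examine folding by circular dichroism and look for oligomers before heating, especially where detergent per protein is lowest.
4. Run each series at several rates spanning 0.5–5°C/min, subtracting matching detergent blanks at 340 nm.
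5. Obtain the midpoint Tm from A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], also fitting the baseline A0, amplitude ΔA and width w. Assign no midpoint to flat traces.
6. Plot Tm versus concentration and rate. For routine batch checks, lock in one dilute, folded condition with complete transitions and linear trends. For NMR planning, use the constant-detergent series, without extending its line beyond the measured range.
7. Confirm with fresh refoldings and a 215 nm circular dichroism melt. Scattering often reaches its midpoint several degrees sooner, so do not substitute one for the other.

An irreversible scan gives neither equilibrium stability nor a week-long lifetime. Hold an aliquot of the actual NMR composition well below its aggregation onset for a week, and recheck folding and solubility before booking the magnet.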